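Anyone reading a blot would assume that a weaker band means less protein. Yet one antibody to the lipid carrier ApoE responds poorly when the protein carries sialic acid sugars, which may lie over its binding site. Removing them raises the signal without adding protein. A target's condition can thus pass for its quantity.

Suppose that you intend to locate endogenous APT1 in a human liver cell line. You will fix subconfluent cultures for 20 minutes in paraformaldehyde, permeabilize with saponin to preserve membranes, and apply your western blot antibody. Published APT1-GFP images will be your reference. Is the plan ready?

It too trusts one site to be available, and a concealed site reads as missing protein.

- **Target:** APT1 takes the place of ApoE.
- **Cover:** Fixed protein structure probably stands in for the sugars.
- **Error:** Cells containing APT1 may look empty.
- **Uncovering:** With no known sugar to digest, you denature instead.

Revise the plan. Even Triton can miss endogenous APT1, and saponin is unlikely to do better. Substitute 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, followed by 95°C for five, which can reveal predominantly mitochondrial staining. Drop the GFP reference, whose Golgi and plasma membrane pattern seems to arise from the tag. Because reports are inconsistent, compare retrieval with 0.1% Triton in your line, co-stain for TOM20, and require the signal to vanish after knockdown.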